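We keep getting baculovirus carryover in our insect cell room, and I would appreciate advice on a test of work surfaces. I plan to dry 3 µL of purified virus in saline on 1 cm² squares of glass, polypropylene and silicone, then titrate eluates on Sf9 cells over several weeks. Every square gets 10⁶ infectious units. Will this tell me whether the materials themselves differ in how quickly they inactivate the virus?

It will once you match the dose per wetted area. Your squares are equal in size, but the drops will occupy much less of the silicone and polypropylene than of clean glass. Virus dried at higher density lasts longer, which could create a ranking by itself.

Measure each footprint in a scaled photograph and divide the dose by that area. Then choose a common density well above detection. Spreading equal inocula over equal marked areas is best, but silicone will probably make them retract. In that case, keep your stock for the smallest footprint and adjust the others using concentration = target density × footprint / 3 µL, lowering the target if your titer cannot reach it. Report the resulting doses and drying times.

Include a tenfold dilution on every material, fix temperature and humidity, and compare times to one detection limit, with confidence intervals. If log survival against log density forms a single curve, density probably explains the differences.

The evidence comes from plain and coated glass, so verify on one plastic that two dose and area combinations of equal density behave alike.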